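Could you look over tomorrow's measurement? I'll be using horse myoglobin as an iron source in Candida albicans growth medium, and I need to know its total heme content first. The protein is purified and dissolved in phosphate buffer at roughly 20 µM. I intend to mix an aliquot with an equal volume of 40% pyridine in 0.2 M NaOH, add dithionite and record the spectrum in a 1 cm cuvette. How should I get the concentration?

Your plan is the standard one, and it suits this sample. The 40% reagent causes trouble when it is used to extract hemin-treated C. albicans cells for a reduction measurement, where the ferrous signal creeps upward and exaggerates their activity. Your aliquot is purified protein, and you will deliberately reduce all its heme to obtain a total.

1. Blank the instrument with equal volumes of phosphate buffer and reagent.
2. Mix 500 µL of myoglobin with 500 µL of the 40% reagent, which gives 20% pyridine.
3. Transfer 900 µL to the cuvette, add 10 µL of fresh 0.5 M dithionite in 0.5 M NaOH, cap and mix.
4. Record 500–600 nm and take the fully reduced peak at 557 nm.
5. Divide that absorbance by 34.7 mM⁻¹ cm⁻¹ and by the 1 cm path to obtain millimolar heme in the cuvette.

Multiply by 2.02 to allow for the reagent and dithionite, and use that concentration to work out how much myoglobin solution goes into your medium.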